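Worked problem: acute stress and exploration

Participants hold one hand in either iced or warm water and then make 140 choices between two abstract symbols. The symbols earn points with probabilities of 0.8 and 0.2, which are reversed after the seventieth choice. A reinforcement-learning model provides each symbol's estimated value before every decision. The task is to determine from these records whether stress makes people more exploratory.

Counting lower-value choices cannot settle this question. Following reversal, they mostly go to the previously preferred symbol, so stress could raise the count merely by strengthening habit. Discarding trials until the estimates cross is no remedy, since habit can trail value by dozens of choices.

Compare the groups first on the pre-reversal plateau, where a lower-value choice also departs from habit. Then calculate post-reversal rates separately for the old favourite and its rival, each over the trials on which it had the lower value, and state those counts. General randomness predicts increases in both phases. Habit or slow relearning predicts extra returns to the old favourite.

Next, fit P(old) = logistic(βΔQ + κΔH), using old-minus-new differences in value Q and choice trace H. Traces start at zero and update by η(c − H), with η estimated and c coding chosen as 1 and unchosen as 0. Cross-validate stress effects on β (consistency), κ (habit) and learning rates.

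The approach is unvalidated. Claim exploration only if it distinguishes simulated changes in habit from simulated changes in randomness on this schedule.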